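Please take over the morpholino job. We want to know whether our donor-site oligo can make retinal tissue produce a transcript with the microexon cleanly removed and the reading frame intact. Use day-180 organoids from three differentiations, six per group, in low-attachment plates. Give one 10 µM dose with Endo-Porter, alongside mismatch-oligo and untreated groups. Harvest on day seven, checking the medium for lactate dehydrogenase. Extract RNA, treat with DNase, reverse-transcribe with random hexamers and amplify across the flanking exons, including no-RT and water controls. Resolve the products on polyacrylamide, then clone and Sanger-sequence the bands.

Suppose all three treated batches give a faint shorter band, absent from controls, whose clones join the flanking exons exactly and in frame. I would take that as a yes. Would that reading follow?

Your claim is only that the oligo can produce this transcript, so what matters is whether something else could create the same junction in treated samples alone.

One candidate is morpholino carried into the RNA preparation, where it might obstruct reverse transcription or encourage template switching. The mismatch oligo would bind less well and might not reproduce that effect. However, switching generally depends on short repeats or structure, and is unlikely to land exactly on both splice boundaries in three batches. A heteroduplex could give a misleading band on polyacrylamide, but cloning would only recover a skipped sequence if one were already there. Sequencing also distinguishes clean removal from use of a nearby cryptic donor, which size alone might not.

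Another candidate is a change in the tissue. Many microexons are included in neurons and skipped elsewhere, so photoreceptor loss could enrich a naturally skipped form. But the mismatch group shares the chemistry and delivery reagent, and the cells supplying that form should also be present in controls. Making it visible through enrichment alone would probably require substantial, sequence-specific damage in every batch. Day-seven lactate dehydrogenase could miss early death, but blocking the donor remains a much simpler explanation.

Shorter products can amplify preferentially, and that advantage does not cancel within a lane. It could exaggerate the skipped fraction, while poor penetration into mature organoids could understate what the oligo does in cells it reaches. Both would matter for an efficiency estimate, but neither creates an exact junction. Genomic DNA and stray amplicons are covered by the DNase treatment and your negative controls.

Yes, that reading would follow, and I would go ahead as planned. I am fairly confident, with little risk of a false positive given that pattern. It would show that the oligo can induce clean, in-frame skipping in these organoids, leaving open how much occurs, in which cells, and whether protein is made.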